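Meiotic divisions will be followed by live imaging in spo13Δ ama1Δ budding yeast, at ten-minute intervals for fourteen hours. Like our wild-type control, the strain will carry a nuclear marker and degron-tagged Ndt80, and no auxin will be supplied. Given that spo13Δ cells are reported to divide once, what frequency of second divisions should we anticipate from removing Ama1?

This forecast involves three genetic changes in one pathway, although only two are counted. A tag can diminish its protein without troubling normal cells and still reshape a mutant's phenotype, so its presence in the control offers no protection.

Here the uninduced degron lowers Ndt80, the inducer of Ama1, about tenfold. Expect some 70% of your double mutants to divide twice, but also about half of tagged spo13Δ cells. With untagged Ndt80, both genotypes divide once. Your comparison would assign to ama1Δ a rescue that mostly comes from the tag.

Add tagged spo13Δ and the untagged double first, then complete all four genotypes in both backgrounds. Check abundance with an anti-Ndt80 blot of stage-matched, uninduced samples. Using independent cultures, report double mutant minus spo13Δ within each background, anticipating about 20 percentage points with the tag and essentially none without it.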